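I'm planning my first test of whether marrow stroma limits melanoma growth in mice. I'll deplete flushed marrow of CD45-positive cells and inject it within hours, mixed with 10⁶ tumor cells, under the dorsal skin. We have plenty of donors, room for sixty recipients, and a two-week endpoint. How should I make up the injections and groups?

People usually worry about stromal cells changing in culture, but yours will never be plated. Your open decision is how much to give, with a supply that invites starting high and escalating. That search only moves one way, so it misses any effect that is strongest at modest amounts. If you matched the tumor cells and then doubled the stroma, you could get two negatives and abandon a real suppressor.

Begin with 10⁵ stromal cells, one per ten tumor cells. Suppression can be clear there, faint at one per tumor cell, and missing at two, for reasons still unproven. Reports from other labs don't all agree, so build in a check. Make five groups of twelve, at ratios of 0, 0.03, 0.1, 1 and 2, with the same volume and tumor dose. The 0.03 group is exploratory, since the optimum isn't known. Judge chiefly by tumor weight at 0.1 against no stroma, then confirm your best ratio with new donors and recipients.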